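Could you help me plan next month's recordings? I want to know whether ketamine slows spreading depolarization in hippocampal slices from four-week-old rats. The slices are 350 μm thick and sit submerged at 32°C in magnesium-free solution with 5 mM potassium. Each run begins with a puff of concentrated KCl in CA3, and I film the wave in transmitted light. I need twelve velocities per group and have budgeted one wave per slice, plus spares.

The usual plan counts on a wave from most healthy slices, which fails if you wait for spontaneous waves in submerged rat tissue. In this solution, about three quarters of those slices give seizure-like events and few or none give spreading depolarization, even when young.

Your KCl puff triggers the wave, however, so spontaneous rates do not apply. Go ahead with your budget. Confirm that the puff works reliably in controls, keep it constant, and interleave ketamine and vehicle slices from each rat. Then compare velocities, calculated as distance divided by travel time.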